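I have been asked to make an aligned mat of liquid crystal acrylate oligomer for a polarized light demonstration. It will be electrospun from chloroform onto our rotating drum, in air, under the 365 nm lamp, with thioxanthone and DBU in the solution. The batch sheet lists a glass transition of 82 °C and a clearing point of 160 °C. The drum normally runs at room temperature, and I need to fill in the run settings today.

What will hold these fibers in shape once they land? With oligomers whose glass transition is below room temperature, only crosslinking does that. Curing in air can be slow enough for such fibers to merge and lose their orientation first. In that case I would start the drum near 50 °C, because faster gelation seems able to outweigh the extra flow.

This batch, though, has its glass transition at 82 °C, about sixty degrees above the drum. The fibers will turn glassy as the chloroform leaves, which fixes their shape and whatever alignment they gained in the jet. They will not be lying there as a liquid waiting to gel, so the reason for warming the collector is absent.

I will use the room-temperature drum as usual. I will adjust concentration, feed rate and voltage until the jet is steady and the fibers arrive dry, then set the drum speed to lay them parallel. Electron microscopy will show their shape, and crossed polarizers will show whether they are birefringent enough for the demonstration.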